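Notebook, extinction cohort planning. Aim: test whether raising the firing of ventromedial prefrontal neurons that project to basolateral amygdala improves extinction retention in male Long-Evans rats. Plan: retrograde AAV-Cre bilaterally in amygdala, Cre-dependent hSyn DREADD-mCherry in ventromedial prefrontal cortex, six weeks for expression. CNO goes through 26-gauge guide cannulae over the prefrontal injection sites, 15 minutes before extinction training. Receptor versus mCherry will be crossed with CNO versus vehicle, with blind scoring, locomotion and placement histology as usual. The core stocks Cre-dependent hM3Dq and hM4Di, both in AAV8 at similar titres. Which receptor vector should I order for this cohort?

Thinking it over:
The hypothesis requires these cells to fire more during training. hM3Dq couples to Gq, which depolarises cortical pyramidal neurons and increases their response to input, whereas hM4Di reduces excitability and transmitter release. The obvious match could fail if I were mainly targeting inhibitory cells, since hSyn does not distinguish them. Here, though, Cre arrives retrogradely from the amygdala, and that projection is overwhelmingly glutamatergic. The injections are some five millimetres or more apart, too far for direct leakage to label prefrontal interneurons appreciably.

Does local delivery change the choice? The cannulae sit over the cell bodies, where Gq signalling can raise spiking. A few tenths of a microlitre should spread around a millimetre, comparable to the transduced region. A 26-gauge guide is just under half a millimetre wide, so it will injure some overlying cortex, but it ends above the target and all four groups carry the same tracks. Histology will pick out misplaced tips.

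The timing also fits. Six weeks is ample for retrograde transport, recombination and receptor accumulation. CNO placed directly in the tissue should act within minutes, and its effect should span a session of half an hour to an hour. It should be long gone by a retention test the next day, so better recall would reflect what happened during or shortly after training.

Conversion of CNO to clozapine is the remaining thought. A local infusion delivers well under a microgram, against roughly a milligram given systemically to a rat, leaving very little to act elsewhere. Any local effect independent of the receptor will appear in the mCherry animals given CNO, and the locomotion measure covers hyperactivity masquerading as reduced freezing.

I am ordering the Cre-dependent AAV8 hSyn hM3Dq-mCherry and running the cohort as written. Whether retention improves is for the rats to show, but I have no real doubt that this is the receptor that tests the question I am asking.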